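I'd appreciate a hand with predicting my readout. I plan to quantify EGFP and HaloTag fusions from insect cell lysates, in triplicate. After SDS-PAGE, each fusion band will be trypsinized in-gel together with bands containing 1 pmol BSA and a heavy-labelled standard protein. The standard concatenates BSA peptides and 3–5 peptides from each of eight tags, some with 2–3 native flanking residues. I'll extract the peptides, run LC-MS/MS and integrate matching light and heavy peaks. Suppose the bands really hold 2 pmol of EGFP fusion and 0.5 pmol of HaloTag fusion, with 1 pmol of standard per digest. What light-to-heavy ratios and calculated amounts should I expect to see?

I start from what the instrument compares, which is the light and heavy forms of the same peptide. They essentially coelute and ionise alike, so their area ratio follows their molar ratio, regardless of fusion size or ion suppression. Once they are mixed in solution, losses also cancel.

My main question is whether both proteins release those peptides equally, since the neighbouring residues differ. Acidic neighbours or adjacent lysines and arginines can slow trypsin. If the standard released only half of a peptide while the fusion released all of it, that peptide would overestimate the fusion twofold. But both proteins are denatured, held in gel and digested together, and the native flanks, where included, reproduce the local cleavage context. A large overall error would require most of a tag's 3–5 peptides to be biased in the same direction. An occasional outlier, recognisable by disagreement with the others and by missed-cleavage products, is much likelier.

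Could something else supply the light signal? Insect proteins will comigrate, but are unlikely to match several peptides in mass, retention time and fragmentation. With no fusion present, I would see heavy tag peaks and only traces of light signal from incomplete labelling. If that were roughly 1%, it would add about 0.01 pmol, which is small even beside 0.5 pmol.

I therefore expect light-to-heavy ratios near 2 for EGFP peptides, 0.5 for HaloTag peptides and 1 for BSA peptides. Dividing each tag ratio by the BSA ratio and multiplying by 1 pmol gives about 2 pmol of EGFP fusion and 0.5 pmol of HaloTag fusion, a fourfold difference. As a rough estimate, individual peptides may scatter by 10–20%. Peptides unique to the absent tags should appear essentially only in heavy form.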